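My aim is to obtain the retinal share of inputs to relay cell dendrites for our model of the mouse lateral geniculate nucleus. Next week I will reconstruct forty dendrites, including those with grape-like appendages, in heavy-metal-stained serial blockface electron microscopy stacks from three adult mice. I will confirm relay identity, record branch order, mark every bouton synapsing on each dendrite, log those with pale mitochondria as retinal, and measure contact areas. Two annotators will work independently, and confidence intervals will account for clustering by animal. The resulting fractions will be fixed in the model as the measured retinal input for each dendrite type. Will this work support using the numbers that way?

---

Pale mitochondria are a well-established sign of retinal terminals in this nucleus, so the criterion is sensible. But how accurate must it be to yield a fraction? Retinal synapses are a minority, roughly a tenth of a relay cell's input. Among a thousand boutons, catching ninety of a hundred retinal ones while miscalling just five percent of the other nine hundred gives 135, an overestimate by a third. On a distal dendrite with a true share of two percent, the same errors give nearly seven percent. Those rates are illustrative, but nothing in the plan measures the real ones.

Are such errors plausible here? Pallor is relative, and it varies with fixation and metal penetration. And could another kind of terminal be pale even in well-prepared tissue? The grape-like appendages make me ask, because they bear triads, where interneuron dendritic terminals synapse on the relay cell right beside retinal boutons. Anatomy tells me they will be present, but only experiment can tell me how they stain, and the data are sparse. They can have pale or ambiguous mitochondria and match retinal boutons in size, although laboratories do not all find this. It is a risk to test here, and two annotators could agree on the same wrong call.

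Can connectivity separate them? Interneuron dendritic terminals receive synapses as well as making them, whereas retinal boutons should only make them.

I am fairly sure that pallor alone cannot justify fixing these numbers as measured retinal input. I would reconstruct as planned, search each pale or ambiguous bouton for incoming synapses, and follow the remaining candidates to their parent processes. After removing interneuron terminals from the retinal count, I would give the model provisional ranges that span the unresolved cases.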